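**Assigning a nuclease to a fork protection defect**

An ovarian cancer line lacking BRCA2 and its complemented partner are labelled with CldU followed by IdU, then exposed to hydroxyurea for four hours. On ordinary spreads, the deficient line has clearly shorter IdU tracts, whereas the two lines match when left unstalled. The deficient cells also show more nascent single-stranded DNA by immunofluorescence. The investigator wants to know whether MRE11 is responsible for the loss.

Repeat the ordinary spreads with and without 50 µM mirin during the hydroxyurea treatment. Include both lines and their unstalled controls, and keep the pulse lengths equal. Score well-separated, dual-labelled fibres blind, calculate IdU length divided by CldU length for each, and compare the medians across independent experiments. A ratio that returns towards the complemented value with mirin supports MRE11-dependent degradation. Partial recovery may reflect incomplete inhibition or a contribution from other nucleases.

Nascent single-stranded DNA sometimes calls for an additional step. When it accumulates while tracts stay full length, as can happen with RAD52 inhibition, one labelled strand may be surviving resection and concealing the loss of the other. Permeabilised cells must then be digested with S1 nuclease to make the loss measurable.

Here the tracts already shorten on direct spreading, as expected when BRCA2-deficient cells lose both nascent strands. The standard preparation therefore displays the very loss whose cause is being sought, and the mirin comparison can proceed without S1.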